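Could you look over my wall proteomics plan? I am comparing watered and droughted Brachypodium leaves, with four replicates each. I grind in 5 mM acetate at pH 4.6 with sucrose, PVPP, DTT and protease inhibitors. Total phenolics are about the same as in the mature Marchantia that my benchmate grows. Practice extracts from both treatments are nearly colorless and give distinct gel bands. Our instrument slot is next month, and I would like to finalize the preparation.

Put your effort into washing the walls thoroughly and identically, because carryover from inside the cells is the main threat to this comparison. Your grinding buffer can stay as it is.

Mature Marchantia browns severely in acidic buffer despite DTT, and needs 10 mM tris(2-carboxyethyl)phosphine (TCEP) with 20 mM DTT and PVPP before disruption, since gel filtration cannot rescue it. Total phenolics do not predict that behavior. You have Brachypodium, and both treatments already give pale extracts with good bands, so there is no reason to add TCEP.

Blend the leaves cold and pellet the walls, then pass them through acetate with 0.6 M and 1 M sucrose. Rinse generously with acetate on 25 µm mesh, grind in liquid nitrogen and freeze-dry. Elute with two rounds of 0.2 M calcium chloride and two of 2 M lithium chloride in acetate, and desalt the combined eluates.

Process watered and droughted samples side by side, and run a gel of each before submission. Report the results as salt-extractable proteins, because covalently attached ones remain in the residue.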